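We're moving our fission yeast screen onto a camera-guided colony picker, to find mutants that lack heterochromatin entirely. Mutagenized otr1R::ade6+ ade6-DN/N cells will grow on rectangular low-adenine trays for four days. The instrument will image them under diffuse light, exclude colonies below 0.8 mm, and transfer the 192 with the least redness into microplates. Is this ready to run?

Your rule takes one tail of a distribution, which assumes that the wanted defect gives the most extreme score. When a score responds to several processes, complete loss of one can land partway along, and the tail fills with other things. A machine will apply that bias very consistently.

Redness is such a score. The benchmark for total loss, clr4∆, looks faint pink to nearly white in ade6-m210 strains, but can stay clearly pink in ade6-DN/N strains like yours. Hsp90 or Mas5 chaperone mutants can be whiter while keeping subtelomeric heterochromatin, and nobody knows why. Transcription mutants and cells that have silenced the pigment gene ade5 can be whiter as well. Your wells could fill with these before the picker reaches a true null.

The evidence is qualitative and labs' results are mixed, so I can't say how your camera will separate the classes. Before the run, image the parent and an ade6-DN/N clr4∆ with the same trays, lighting and incubation. Replace "least red" with a window covering the clr4∆ scores, with both an upper and a lower limit. If that control is pink, the window should reject near-whites as well as reds. Restreak the picks beside the controls, then confirm loss of H3K9me2 at dg and tlh by ChIP.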